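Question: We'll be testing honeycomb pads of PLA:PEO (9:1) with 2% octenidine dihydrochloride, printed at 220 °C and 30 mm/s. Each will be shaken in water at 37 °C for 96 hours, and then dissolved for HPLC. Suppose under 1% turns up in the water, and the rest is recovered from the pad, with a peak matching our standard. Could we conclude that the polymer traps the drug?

Best answer: The obvious fear is that printing destroys the drug, but full recovery with a matching peak would answer that. The gap in the argument is that it treats the liquid as able to accept a processed substance, presumably because it accepts the unprocessed one. Anything that has become hard to dissolve stays where it is, whether or not its surroundings are holding it. Finding it there afterwards can't tell you why it stayed.

So your result would fit either a retentive pad or an inadequate medium, and you might discard a blend that can release almost its whole load. HPLC won't separate the two, since different salt forms can give the same peak once in the mobile phase.

Octenidine dihydrochloride can emerge from 220 °C still active but only sparingly soluble in water. HCl loss may be responsible, though that is unconfirmed. Before claiming entrapment, you need sink conditions for this heated material. Mimic your extrusion on some powder, add five minutes at 220 °C, and find its solubility in 2 wt% Tween 20 at 37 °C. Run matching pads in that medium, using 20 mL or three times the volume that would dissolve the load, whichever is larger. High release there, which I'd expect from your blend, would point to water as the limit. Attribute retention to the polymer only if both media give little and the drug is still recoverable from the pads.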